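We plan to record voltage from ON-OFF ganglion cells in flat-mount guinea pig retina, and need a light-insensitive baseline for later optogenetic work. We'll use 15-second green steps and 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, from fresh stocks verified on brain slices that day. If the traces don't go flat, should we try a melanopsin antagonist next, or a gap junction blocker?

Most people would blame degraded drugs, but your same-day verification takes care of that. What concerns me is that both follow-ups assume the route you've already inhibited contributes nothing. Inhibition commonly leaves a remainder, and a responsive system can turn that into a clear signal. Cells with disabled calcium channels can keep generating calcium oscillations, probably on an influx too small for the usual assay, and so appear not to need those channels.

In your preparation, a little surviving glutamate transmission could keep the voltage moving. You would conclude that the response bypasses those synapses and spend retinas chasing the wrong source.

In mouse flat mounts, your mixture can leave the OFF pathway partly functional, probably because kainate receptors containing GluK1 escape full block. The sign is a modest hyperpolarization lasting as long as the light, sometimes followed by a burst. Even in mouse, labs get different results and population spike recordings may look silent, so treat this as a possibility to test in guinea pig.

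Try the GluK1 antagonist ACET first, at 1 μM on top of the other three. Compare the step's last five seconds with baseline, using the lower voltage envelope, and examine the offset separately. Run time-matched cells without ACET to exclude slow wash-in. If only the ACET traces flatten, make all four drugs your baseline.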